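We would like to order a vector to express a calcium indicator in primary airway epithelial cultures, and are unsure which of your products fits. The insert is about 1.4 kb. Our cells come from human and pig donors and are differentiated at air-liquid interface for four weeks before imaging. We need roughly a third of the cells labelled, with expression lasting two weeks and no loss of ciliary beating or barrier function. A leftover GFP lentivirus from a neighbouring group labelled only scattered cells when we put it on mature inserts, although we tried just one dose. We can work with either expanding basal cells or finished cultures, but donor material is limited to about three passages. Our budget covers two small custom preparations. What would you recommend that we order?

Order a concentrated, VSV-G-pseudotyped, third-generation lentivirus expressing your indicator from EF1α, and transduce the basal cells before differentiation. Your insert fits easily, integration maintains expression through the four weeks, and EF1α is less prone to silencing than CMV. Mature epithelium resists apical VSV-G entry, which probably explains your GFP result.

Ask for at least 10^8 functional units per mL in small aliquots. Transduce at the first passage and 30 to 50% confluence, trying MOIs of 1, 3 and 10 overnight, with and without 4 µg/mL polybrene. Titrate human and pig cells separately, and choose the lowest dose giving 30 to 50% positive cells. You can rehearse with the leftover GFP virus, and freeze spare transduced cells to conserve donor material.

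Before scaling up, compare transepithelial resistance and ciliary beat frequency with untransduced inserts. GCaMP is dim at rest, so count labelled cells during a response to 100 µM ATP. A co-expressed red marker makes counting easier and helps correct for movement.

Hold the second preparation until you have those results. Use it for a different promoter if expression fades, or a FOXJ1 promoter if you want only ciliated cells. If you must label finished cultures, consider an airway-tropic AAV such as AAV6.2, although coverage is less predictable and needs testing in both species.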